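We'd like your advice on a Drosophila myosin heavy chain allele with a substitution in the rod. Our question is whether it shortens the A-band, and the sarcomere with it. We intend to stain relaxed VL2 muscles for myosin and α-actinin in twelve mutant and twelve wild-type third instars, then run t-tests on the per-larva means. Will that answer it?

A same-stage t-test is conventional, but it ignores body size. Sarcomeres run shorter in smaller larvae, in all probability even among third instars. Labs aren't unanimous, so test this, and whether A-bands follow, in about twenty wild types of assorted sizes, all dissected alike. Fit each measurement against VL2 length, then multiply its slope by the gap between your genotypes' average fibre lengths. Keep the t-tests if both products are unmistakably trivial beside your effect. If not, match or adjust for fibre length before blaming the allele.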